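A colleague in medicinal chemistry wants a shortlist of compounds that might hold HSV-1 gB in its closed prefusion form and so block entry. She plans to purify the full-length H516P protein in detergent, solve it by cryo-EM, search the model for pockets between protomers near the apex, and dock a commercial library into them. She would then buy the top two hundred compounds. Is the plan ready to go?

Adding H516P is the routine way to keep gB prefusion, but in this preparation it traps the open, primed conformation. The apex is cracked and the central helix kinks near residue 511. However sharp the map, she would be ranking compounds against clefts that may be reshaped or absent in the closed trimer. Switching to N511P gives the same open state.

She should drop the proline, since about three-quarters or more of wild-type particles are closed without help. The S392C/A527C disulfide would give a uniformly closed sample, but it distorts the loop carrying residue 392, and docking depends on native geometry. Wild type suits her purpose better.

Processing then needs one extra step. After discarding postfusion particles, she should subclassify the remainder in 3D and compare the classes with the closed and open wild-type models. Only those with a sealed apex and straight, tightly packed helices belong in the final refinement. Sorting by state will cost her about a fifth of the particles.

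My recommendation is to solve wild type, run the pocket search on its closed class, and buy compounds from that ranking.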